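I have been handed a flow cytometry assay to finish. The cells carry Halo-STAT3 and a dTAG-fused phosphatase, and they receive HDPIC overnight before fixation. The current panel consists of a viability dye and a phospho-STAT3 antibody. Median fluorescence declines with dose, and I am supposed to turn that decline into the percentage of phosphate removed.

I should add a total-fusion stain and divide phospho-signal by total, after background subtraction. Chloroalkane bridges can deplete Halo-tagged proteins without dephosphorylating them, and either process would dim these cells. I don't know whether STAT3 is affected, so I'll titrate HDPIC with matched active phosphatase, inactive phosphatase and dTAG alone. Only a ratio drop requiring compound and active enzyme counts. If total staining simply fades everywhere, I'll keep the enzyme and validate bromoTAG-dTAG recruitment with non-covalent BDPIC, since the tag system may be what failed.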